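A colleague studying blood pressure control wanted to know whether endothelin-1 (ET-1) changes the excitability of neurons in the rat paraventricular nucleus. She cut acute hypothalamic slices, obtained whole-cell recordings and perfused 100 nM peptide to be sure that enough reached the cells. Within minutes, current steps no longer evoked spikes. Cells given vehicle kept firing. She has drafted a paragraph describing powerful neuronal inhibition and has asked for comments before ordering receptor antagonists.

The experiment needs repeating at about 200 pM, some 500 times lower, before that paragraph can stand. Blood vessels in acute slices still contract. At 1 nM or more, ET-1 can constrict them, destabilize recordings and abolish spikes, probably by moving the tissue. Complete silence therefore cannot be read as neuronal receptor signaling. Her vehicle control does not help, because vehicle constricts nothing. Protection by an antagonist would also be ambiguous, because vascular receptors would be blocked too.

She should let the vessels determine the dose.

1. Dilute the stock serially to 100 nM. Add 25, 50 or 100 µL per 50 mL of bath solution to obtain 50, 100 or 200 pM.
2. Using a fresh slice for each dose, image a large vessel near the recording site before and during application. Go lower if it narrows or the tissue shifts.
3. Keep the highest dose that leaves vessels unchanged and holds series resistance within 15% of baseline for 30 minutes. A modest effect is no reason to exceed it.
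4. Measure firing frequency and threshold current with 500 ms steps from 0 to 500 pA, alongside time-matched vehicle controls. Even inhibited cells should still spike with enough current.
5. Test receptor dependence at that dose, for example with 2 nM BQ-788 for ETB and 1 nM BQ-123 for ETA. Apply each blocker alone as well, since ETB blockade can itself increase firing.

The 200 pM guide rests on limited observations in mouse amygdala, and the interval up to 1 nM is uncharacterized, so her own imaging must establish the limit. Injury at high doses is possible but unproven. In the hypothalamus, both the receptor and the direction of the effect may differ.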